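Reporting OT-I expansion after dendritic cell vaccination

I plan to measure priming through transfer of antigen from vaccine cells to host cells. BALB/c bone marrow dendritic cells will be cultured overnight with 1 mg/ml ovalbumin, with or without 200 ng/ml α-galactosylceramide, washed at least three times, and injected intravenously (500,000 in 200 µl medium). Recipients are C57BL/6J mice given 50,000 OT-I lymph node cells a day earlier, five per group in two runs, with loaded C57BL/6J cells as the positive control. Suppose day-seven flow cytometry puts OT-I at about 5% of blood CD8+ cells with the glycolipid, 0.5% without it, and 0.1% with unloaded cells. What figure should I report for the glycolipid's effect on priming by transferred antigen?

The obvious figure is tenfold, 5% against 0.5%. BALB/c cells lack the H-2Kb that OT-I cells recognise, so the antigen must have reached presenting cells in the recipient.

Could free ovalbumin account for that? Three washes at roughly fiftyfold each would leave only nanograms per injection, whereas soluble ovalbumin generally takes micrograms to prime well. Anything leaking from the cells after injection is still antigen that they delivered to the host, and both groups were loaded and washed alike.

Report about a tenfold increase in day-seven OT-I frequency with the glycolipid (about twelvefold after subtracting the 0.1% background), with a confidence interval from individual mice that allows for run.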